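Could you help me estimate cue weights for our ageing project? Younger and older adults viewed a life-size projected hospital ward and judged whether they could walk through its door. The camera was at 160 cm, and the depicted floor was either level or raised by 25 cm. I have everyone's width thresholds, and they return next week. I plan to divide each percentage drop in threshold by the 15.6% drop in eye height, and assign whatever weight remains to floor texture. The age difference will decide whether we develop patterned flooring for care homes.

Your weights depend on that 15.6%, which may overstate what people experienced. Perceived eye level can lie far from the vanishing point and climb with the floor, cancelling perhaps a quarter to half of the rise. Someone relying entirely on eye height could then appear to favour texture.

Next week, restore each person's posture and viewing geometry, and show both wards with a 90 cm door. Have them set a thin horizontal line to their perceived eye level eight times per scene, half starting high and half low. Shuffle the scenes, and add a blank screen to reveal general bias.

Calculate subjective eye height as H = hD/d, where h is the screen distance from that scene's door base to the mean setting, D is simulated door distance, and d is screen distance.

Now divide each percentage change in threshold by that person's percentage change in H. One means full scaling. Report this beside your original index, along with threshold divided by each eye height, all with confidence intervals.

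Evidence for subjective scaling is limited, so check whether threshold/H stays constant. Before attributing any remainder to texture, vary texture directly.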